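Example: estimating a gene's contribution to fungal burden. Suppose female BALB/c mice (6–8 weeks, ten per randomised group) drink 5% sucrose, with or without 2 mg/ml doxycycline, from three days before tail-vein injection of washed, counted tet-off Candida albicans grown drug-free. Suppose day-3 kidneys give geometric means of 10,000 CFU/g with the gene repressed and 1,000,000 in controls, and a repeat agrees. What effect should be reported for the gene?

I start with the arithmetic: 1,000,000 divided by 10,000 is 100, or two log10 units. Before assigning that to the gene, I need to consider what else differs between the groups.

Only one group receives doxycycline, so could the drug lower burden by itself? It can chelate iron, modulate inflammation and alter gut bacteria. But it has little direct activity against Candida at the concentrations oral dosing achieves, roughly a few micrograms per millilitre of plasma at most, and tail-vein injection bypasses the gut. Both groups receive sucrose. To explain this result, the drug would have to remove 99% of the kidney burden, which is implausible for this standard regimen. A doxycycline-treated control strain lacking the regulated allele would confirm that, but I would expect little shift.

I also wonder about the drug-free inoculum, since the cells arrive carrying the gene's product and need time to lose it. Three days of pretreatment means repression can begin promptly, though, and growth in the kidney dilutes the remaining protein. Any lag or leak would tend to make the effect somewhat smaller than that of complete loss, and could not create it. Drug-free growth also means both groups start with equivalent cells.

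I would report that repressing the gene reduced day-3 kidney fungal burden about 100-fold (2 log10 CFU/g, or 99%) relative to the same strain unrepressed, and that the effect was reproduced in a second experiment. I would attach the confidence interval from the log-transformed counts and conclude that the gene contributes substantially to kidney burden in this model.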